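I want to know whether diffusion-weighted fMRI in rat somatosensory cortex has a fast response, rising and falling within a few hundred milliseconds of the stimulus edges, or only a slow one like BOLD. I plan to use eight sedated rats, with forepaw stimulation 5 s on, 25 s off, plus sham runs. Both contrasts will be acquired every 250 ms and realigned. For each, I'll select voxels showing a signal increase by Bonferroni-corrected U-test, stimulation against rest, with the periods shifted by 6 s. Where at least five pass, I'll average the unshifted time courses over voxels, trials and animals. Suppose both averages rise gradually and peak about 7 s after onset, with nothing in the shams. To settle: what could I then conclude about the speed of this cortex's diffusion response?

The U-test acts as a template for the response I will recover. With a 6 s shift, it treats 6–11 s after onset as stimulation and counts the actual stimulus period as rest. A voxel that follows the stimulus within a few hundred milliseconds is back at baseline before that window opens, so it will fail selection however strong its response. Averaging the unshifted time courses cannot bring it back.

Could the delay really decide the answer? A shift that was small relative to the stimulus would leave plenty of overlap, but mine leaves none, and a peak near 7 s is just what it selects for. The clean shams argue that the slow response is real. I could therefore conclude that some voxels respond slowly, with no obvious fast component in their average, but not that this cortex lacks a fast response.

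I'll instead average over an anatomically defined forepaw region, and also select voxels with an unshifted window on half the trials, inspecting the stimulus edges in the other half.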